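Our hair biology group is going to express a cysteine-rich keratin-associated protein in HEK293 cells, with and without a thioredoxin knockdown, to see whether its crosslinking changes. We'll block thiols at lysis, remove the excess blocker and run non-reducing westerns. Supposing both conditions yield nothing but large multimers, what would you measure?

I'd measure how much multimer survives partial reduction. Fully multimeric lanes can look identical despite an underlying difference, which makes this worth testing in your cells.

Start with lysates matched for expression and protein concentration. Add β-mercaptoethanol to 4% final, incubate them identically and load equally. You want monomer and multimer visible together, so decrease the dose for everything if you see monomer alone, and increase it if you see multimer alone. Once you get a mixture, divide the signal above the dimer by the lane total, and compare that value across independent transfections.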